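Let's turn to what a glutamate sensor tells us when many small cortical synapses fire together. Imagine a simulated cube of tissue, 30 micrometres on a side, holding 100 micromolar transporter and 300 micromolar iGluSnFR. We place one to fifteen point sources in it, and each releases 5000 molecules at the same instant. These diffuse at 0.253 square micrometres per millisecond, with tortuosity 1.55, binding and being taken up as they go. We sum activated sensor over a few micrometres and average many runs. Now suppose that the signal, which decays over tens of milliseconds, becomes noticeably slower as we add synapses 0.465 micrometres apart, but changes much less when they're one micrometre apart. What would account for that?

It helps to count binding sites per synapse. At 0.465 micrometre spacing, each source has about 0.1 cubic micrometres of tissue. Taking your concentrations as extracellular and assuming a volume fraction of 0.2, that holds roughly 1,200 transporters and 3,600 sensors, against 5,000 glutamate molecules. At one micrometre, each source has ten times the volume, with about 12,000 transporters and 36,000 sensors. The exact numbers depend on the volume convention, but the tenfold difference in load does not.

Now compare rates. Tortuosity lowers the diffusion coefficient to about 0.1 square micrometres per millisecond. If initial capture takes a few tenths of a millisecond, glutamate travels roughly 0.4 micrometres first, so close neighbours draw on the same sites while distant ones overlap much less. Transporters need on the order of ten milliseconds or more to cycle and cannot free themselves during that first wave.

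The missing cleft could distort the earliest concentration peak, but escape from a small cleft takes roughly tens to a hundred microseconds. It would need to hold glutamate about a hundred times longer to shape this decay, and its omission is the same at both spacings. Simple summation is also a poor explanation, since independent responses would add in amplitude without slowing, provided your summing region contains most of the signal.

The slowing is best explained by overlapping glutamate clouds locally depleting free transporters, with the sensor acting as a buffer. Glutamate leaving one iGluSnFR molecule can either be taken up or bind another sensor. In a dense cluster more transporters are occupied, so it goes through more rounds of sensor binding before removal. At one micrometre, spare transporters remain between sources and each clears almost independently. Plotting free transporter should show this depletion, and reducing the molecules per release should shrink the spacing effect.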